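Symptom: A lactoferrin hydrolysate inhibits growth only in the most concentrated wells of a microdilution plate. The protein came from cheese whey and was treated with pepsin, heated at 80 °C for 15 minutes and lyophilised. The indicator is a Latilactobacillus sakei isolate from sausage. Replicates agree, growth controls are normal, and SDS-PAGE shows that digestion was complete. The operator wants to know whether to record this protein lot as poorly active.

Possible cause: The heat used to inactivate pepsin may have weakened the hydrolysate. This can increase the minimum inhibitory concentration (MIC) around twentyfold, and it affects every replicate alike. Do not dismiss it because lactoferricin is heat-stable. A crude digest may act through larger fragments or combinations of peptides, although how heat harms them is unproven.

Remedy: Digest more of the same lot. At the end, add 1 M NaOH dropwise with stirring until the reading holds at pH 8.0, and omit the heating. Lyophilise without ultrafiltration, which can also remove activity. Assay with intact lactoferrin and a salt-matched enzyme blank, keeping the endpoint fixed and reporting concentrations as starting protein.

Confirmation: Reserve half of each new digest for the old heat stop, then bring both halves to the same pH and salt content. Calculate heated MIC divided by unheated MIC. Values of four or more in separate digests implicate heating, while two is within assay noise.

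Limits: The effect has little documentation across strains, and some species resist even unheated digests. Record poor activity against this isolate only if the unheated preparation also fails.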